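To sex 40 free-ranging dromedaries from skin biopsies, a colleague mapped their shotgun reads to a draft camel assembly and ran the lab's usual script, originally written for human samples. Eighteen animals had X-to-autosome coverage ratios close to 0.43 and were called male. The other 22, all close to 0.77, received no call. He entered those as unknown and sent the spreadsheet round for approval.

The unknowns are very probably females: they cluster tightly at nearly twice the male value. An imperfect assembly can lower both sexes' ratios, leaving normal females beneath the human requirement of 0.80 at any sequencing depth.

He should plot the values, locate both groups with k-means (k = 2), and place two cutoffs in the gap with an unassigned zone between. Animals whose entire 95% interval exceeds the upper cutoff are XX, and those wholly below the lower are XY. Because these cutoffs come from the same data, he should check them with identically processed camels of known sex.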